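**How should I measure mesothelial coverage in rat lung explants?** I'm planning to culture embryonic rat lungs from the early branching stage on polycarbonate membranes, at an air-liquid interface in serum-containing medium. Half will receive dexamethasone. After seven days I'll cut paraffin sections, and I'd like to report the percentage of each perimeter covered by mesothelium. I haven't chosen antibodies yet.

**Best answer:** Any antibody you pick will have earned its reputation in intact animals, and you'll be applying it to an organ kept for days in a dish. Markers don't always survive such a move. Expression can alter while the cell type persists, so an unstained stretch needn't be a bare one. Your percentage could therefore understate coverage in both groups, or make a change in expression look like steroid damage.

There is a specific reason to suspect this. In E12.5 mouse lungs cultured for about a week at an air-liquid interface, the mesothelial markers WT1 and ALDH1A2 are both unreliable, as is endothelial KDR, while EMCN, ACTA2, TAGLN and POSTN keep their patterns. Nobody knows why, so I can't say that rat will match.

Settle it with a pilot. Stain several independent untreated day-seven explants for both mesothelial markers, together with freshly fixed embryonic rat lung. A usable marker should outline both reproducibly. If only the fresh lung is outlined, that points to culture. In that case, don't calculate coverage or call the gaps defects. Validate a shorter culture, or study uncultured lungs.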